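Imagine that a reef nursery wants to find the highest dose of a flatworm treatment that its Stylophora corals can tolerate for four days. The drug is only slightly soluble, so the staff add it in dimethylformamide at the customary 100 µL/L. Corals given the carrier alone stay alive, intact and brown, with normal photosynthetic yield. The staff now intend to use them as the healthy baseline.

Those corals might still be stressed. Less carrier than this can make Montipora digitata push out its digestive filaments while passing every one of those checks. We cannot assume Stylophora does the same, so we look. Under a stereomicroscope, count the fragments ejecting filaments in carrier and in plain seawater. If the carrier raises that count, the baseline is suspect.

Better still, omit the carrier. Stir excess drug into seawater in glass for two days at test temperature, allow an hour for settling, and withdraw the middle 80%. Dilute that saturated stock and measure each dose.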